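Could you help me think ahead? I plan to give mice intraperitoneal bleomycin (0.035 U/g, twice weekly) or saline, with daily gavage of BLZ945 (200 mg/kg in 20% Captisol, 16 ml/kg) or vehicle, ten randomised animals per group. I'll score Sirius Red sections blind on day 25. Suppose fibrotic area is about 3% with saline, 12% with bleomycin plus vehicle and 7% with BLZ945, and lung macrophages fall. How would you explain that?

The likeliest explanation is that BLZ945, by inhibiting CSF1R, depletes macrophages that help drive fibrosis. Excess fibrotic area falls from nine percentage points to four, a reduction of roughly 55%.

Monocyte-derived macrophages depend on CSF1R signalling for survival and supply fibroblast-activating signals such as TGF-β and PDGF, so fewer macrophages and less collagen fit together. Could Captisol be responsible? It is poorly absorbed orally, and both bleomycin groups receive the same vehicle and gavage, so it cannot plausibly account for the gap between 12% and 7%. Provided that gap exceeds the variation between animals, you have good evidence of partial protection, with dosing alongside bleomycin making this a prevention result.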